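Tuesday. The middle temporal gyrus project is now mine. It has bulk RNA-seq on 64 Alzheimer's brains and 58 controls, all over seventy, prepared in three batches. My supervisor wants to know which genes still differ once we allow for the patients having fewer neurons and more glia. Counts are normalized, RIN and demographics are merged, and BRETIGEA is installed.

Six cell types are on offer, but which can I really estimate? Genes tracking one population should rise and fall together across brains. The oligodendrocyte progenitor (OPC) list scarcely does, with typical correlations near 0.1 where the others manage 0.4–0.8. I expect to drop it.

First I'll tabulate the median Pearson correlation over all pairs of each type's leading 100 markers. Next come 100 rounds of estimation, each using a random 50 of the leading 500, or 25 of 250 for OPCs. Poor agreement between rounds, together with incoherent markers, disqualifies a type. Plotting a score against its own genes would prove nothing, since it is built from them.

Assuming the usual outcome, I'll take SVD scores and fit:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

I must make sure nobody has already regressed covariates out of this matrix. I don't know how far keeping OPCs would move the results, so my stated reason for exclusion will be unreliable measurement.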